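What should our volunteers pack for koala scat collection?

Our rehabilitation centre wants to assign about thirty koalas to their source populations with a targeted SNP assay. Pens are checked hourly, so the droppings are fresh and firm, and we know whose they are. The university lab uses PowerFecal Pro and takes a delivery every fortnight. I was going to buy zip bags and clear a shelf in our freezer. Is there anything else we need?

Accepted answer: Swap the bags for tubes wide enough for a pellet to rattle in, and ask the lab to put 800 µL of CD1 lysis buffer in each. With bagged, frozen scats, they would be shaving off the surface where the koala cells are, and you could easily lose most of your markers. Rinse those cells off while fresh and you should get most markers back, with fewer animals failing.

At the pen, drop in one pellet, close the lid and shake so that every side gets washed without it crumbling. Just letting it sit won't do. Lift the pellet out, keep the liquid cold and get it to −20°C quickly. Deliver it frozen. The lab should feed it straight into the kit's first step within a month of collection.

Try a few shaking routines on spare pellets from the same koalas, then have every volunteer copy the best. Choose by the proportion of panel SNPs left uncalled and by agreement between duplicates. Soft droppings from sick patients need their own check, since the method is untested on those.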